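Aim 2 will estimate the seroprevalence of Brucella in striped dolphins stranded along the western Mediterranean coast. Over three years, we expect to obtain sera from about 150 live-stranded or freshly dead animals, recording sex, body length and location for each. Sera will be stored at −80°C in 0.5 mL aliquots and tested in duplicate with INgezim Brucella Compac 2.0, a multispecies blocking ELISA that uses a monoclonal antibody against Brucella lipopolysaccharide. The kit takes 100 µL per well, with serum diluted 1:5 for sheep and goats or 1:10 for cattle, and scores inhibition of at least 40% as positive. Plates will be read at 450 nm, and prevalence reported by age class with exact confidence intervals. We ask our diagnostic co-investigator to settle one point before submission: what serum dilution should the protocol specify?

We might be tempted by 1:10 because dolphins are related to cattle, but they are equally related to sheep and goats, so ancestry cannot choose for us. Does the kit suit dolphins at all? A blocking format needs no species-specific conjugate, and Brucella ceti has smooth lipopolysaccharide, so the principle is sound. Volume does not decide it either, since duplicates at 1:5 use only 40 µL.

Now consider what our final prevalence would rest on. We could have tight duplicates, valid kit controls and exact intervals without ever showing that 40% inhibition separates exposed from unexposed dolphins at our dilution. Inhibition depends on serum concentration, and the manufacturer itself changes dilution between species. At 1:5, haemolysed serum from dead animals might block nonspecifically, while at 1:10 we might lose weak positives. We do not know that either happens, but confidence intervals would reveal neither bias.

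The cheapest way to find out is to run the same dolphin sera at several dilutions. Agreement alone would not establish accuracy, so we need archived positives from animals confirmed by culture or PCR, and presumed negatives with no evidence of infection and negative independent serology. Assuming we can borrow ten of each, including weak reactors and some haemolysed samples, four dilutions in duplicate take 160 wells, or two plates with controls. That can expose a poor dilution, although it will not estimate sensitivity and specificity precisely.

We can be confident that the kit instructions alone do not justify either value. The protocol should therefore specify that the dilution will be fixed before survey testing by titrating reference dolphin sera at 1:5, 1:10, 1:20 and 1:40, choosing the one that best separates positives from negatives and checking that the 40% cutoff falls between them.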